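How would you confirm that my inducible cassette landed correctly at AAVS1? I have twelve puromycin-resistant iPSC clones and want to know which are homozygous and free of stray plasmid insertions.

I'd screen all twelve by PCR, then measure copy number in the best few by droplet digital PCR (ddPCR).

Run both junction PCRs, each pairing a cassette primer with a genomic primer outside the homology arm, and sequence the products. Then amplify across the insertion site to detect the unmodified allele. Both junctions plus a wild-type-sized band suggests a heterozygote, while both junctions without it suggests a homozygote. Include parental DNA, water and a control amplicon.

For stray insertions, amplify two backbone regions, such as the resistance gene and origin, with diluted donor as a positive control. Check for the nuclease plasmid too, if you used one. Wait four or five passages after transfection, since lingering plasmid gives false positives.

Next, run ddPCR for the puromycin gene and your transgene against a two-copy reference such as RPP30. You want two copies, both junctions, no wild-type allele and no backbone. One copy without a wild-type band suggests a deletion on the other allele, and three or more suggests a concatemer or random insertion. Without ddPCR, use qPCR with a known copy number control, or a Southern blot.

Karyotype two or three winners and check for uniform induction with little leak before banking. Keep a clean heterozygote as well, since one copy is often enough.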